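Exclusion assays are meant to show whether a resident virus keeps a newcomer from multiplying. Mosquito cells without antiviral RNA interference can be badly injured by an ordinarily harmless resident. The newcomer's yield collapses, probably for want of healthy cells, giving the impression of potent, specific exclusion.

Pyridine extraction is meant to collect heme from yeast surfaces, to show how much the cells have reduced. Too strong a solution inflates the answer, probably by letting reductants out of the cells. The common pattern is that a procedure overwhelms its biological material, and the consequences are read as ordinary biology.

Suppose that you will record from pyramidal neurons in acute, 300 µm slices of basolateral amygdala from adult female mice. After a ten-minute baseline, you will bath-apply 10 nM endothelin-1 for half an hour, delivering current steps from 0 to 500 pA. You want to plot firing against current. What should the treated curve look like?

Notice that the whole slice gets a dose that it has not been shown to tolerate. If it cannot, the curve will describe a disturbed preparation.

| Part | Mosquito cells | Yeast | Slice |
|---|---|---|---|
| Exposure | Unchecked infection | Strong pyridine | Nanomolar peptide |
| Probable disturbance | Cell death | Leakage | Tissue movement |
| Overstated quantity | Exclusion | Heme reduction | Neuronal inhibition |

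The mechanisms differ, and the slice's must be learned separately. Its blood vessels remain contractile, and endothelin-1 narrows them at 1 nM or more. Expect unstable recordings and a curve that flattens to zero, which you cannot attribute to neuronal receptors.

For an interpretable curve, work beneath the concentration at which vessels respond. Add 100 µL of 100 nM peptide to 50 mL of bath, giving 200 pM. Verify that a large neighbouring vessel stays the same size and that series resistance remains within 15% of baseline for 30 minutes. The curve should then begin at a higher current and show fewer spikes, with strong steps still making the cell fire.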